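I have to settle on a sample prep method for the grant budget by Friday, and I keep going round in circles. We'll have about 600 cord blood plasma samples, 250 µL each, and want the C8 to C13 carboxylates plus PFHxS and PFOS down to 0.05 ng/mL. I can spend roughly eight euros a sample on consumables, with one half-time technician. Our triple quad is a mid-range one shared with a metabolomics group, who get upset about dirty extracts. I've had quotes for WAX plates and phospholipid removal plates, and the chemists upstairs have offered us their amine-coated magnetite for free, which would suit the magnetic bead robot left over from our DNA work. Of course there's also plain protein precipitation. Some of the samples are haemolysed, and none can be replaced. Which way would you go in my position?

I would budget for acetonitrile precipitation through the phospholipid removal plates. They are quick, cope with haemolysis and should fit eight euros including labelled standards, though check that against your quote. Plain precipitation leaves the lipids your colleagues dislike, and the free magnetite could cost months of development.

1. Use 100 µL of plasma, keeping enough for one repeat, and add about 0.1 ng of each labelled standard.
2. Add 400 µL of acetonitrile with 1% formic acid, mix, centrifuge and pass the supernatant through the plate.
3. Evaporate just to dryness at 40 °C and redissolve in 50 µL of 70% methanol to keep the long chains dissolved.
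4. Inject 5 to 10 µL, using a delay column and diverting the early eluate to waste.

At your limit, that puts at most 0.5 to 1 pg on column, so inject that much standard before Friday to check sensitivity. Before using real samples, test plate blanks and C13 recovery with spare plasma, some of it haemolysed. Confirm PFOS with 499 to 99, since bile acids interfere at 499 to 80.

Allow 20% extra for controls and repeats, which leaves about €6.70 per well. Switch to WAX only if the pilot shows that suppression keeps you from reaching 0.05 ng/mL, as it takes more technician time.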